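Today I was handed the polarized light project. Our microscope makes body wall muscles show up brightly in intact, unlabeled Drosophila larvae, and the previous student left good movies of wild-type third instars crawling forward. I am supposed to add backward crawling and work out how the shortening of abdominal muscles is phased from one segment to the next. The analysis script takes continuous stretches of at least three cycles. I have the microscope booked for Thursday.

Backward waves normally come only in ones and twos, so getting three or more calls for a stimulus that stays with the larva. Waiting would waste my booking, and a poke would fade immediately.

I will tie one filament of dental floss around the thorax and keep it there during imaging. That should give me bouts of 3–10 waves. After rinsing and blotting each animal, I will ease an overhand loop past its head, close it ahead of the first abdominal denticle band until it indents without cutting, and clip the ends.

Since the right tension is undocumented, I will rehearse on Wednesday and check that the floss does not glare between the polarizers. No reversals means tightening a little, while no peristalsis means a fresh larva and a gentler knot. I will allow 30 seconds on agarose, film for 1–2 minutes, and discard crooked bouts.

Abdominal lags with the tie are not detectably different from the isolated nervous system's, which suits my question. I must still label everything constriction-induced and avoid conclusions about thoracic muscles or natural speed.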